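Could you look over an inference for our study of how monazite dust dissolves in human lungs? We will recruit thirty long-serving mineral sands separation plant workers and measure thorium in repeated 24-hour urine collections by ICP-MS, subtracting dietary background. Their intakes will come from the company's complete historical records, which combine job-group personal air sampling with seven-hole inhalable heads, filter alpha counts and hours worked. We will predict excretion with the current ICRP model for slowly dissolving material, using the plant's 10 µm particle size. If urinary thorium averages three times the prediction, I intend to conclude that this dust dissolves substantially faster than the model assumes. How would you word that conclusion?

Reading dissolution from urine works best when the amount deposited in the lung is independently known, as in a controlled inhalation. Here it is reconstructed, and excretion depends on intake, deposition and absorption together. The question is whether the first two are secure enough for a threefold excess to belong to the third.

Several worries are minor. ICP-MS can measure these concentrations with clean collection, repeated full-day samples reduce daily variation, and subtracting diet is adequate provided the workers sit well above background. Job-group averages misassign individuals, but that largely cancels in the mean of thirty. Unrecorded respirator use would make the recorded intakes too high, so it would not create your excess.

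Systematic errors in the records do not cancel, however complete the records are. Seven-hole heads can undersample coarse dust, and material left on their walls never reaches the counted filter. Alpha particles are also absorbed within dense grains and heavy deposits, and converting counts to thorium requires assumptions about retained decay products. Sampling and absorption losses both understate intake, and every worker shares them. Neither obviously gives a factor of three, but together they could supply a sizeable part.

Particle size matters too. Only a few percent of a 10 µm aerosol reaches the alveoli, and if past exposures were nearer 5 µm, that fraction would roughly double. An intake understated by a third, combined with doubled deposition, would reproduce your result with no change in solubility. Urine alone cannot distinguish these explanations.

I would not conclude faster dissolution. Write: "Urinary thorium averaged three times the ICRP prediction based on recorded exposures. This may reflect underestimated intake or lung deposition, faster absorption, or a combination; without an independent measure of lung burden, these data cannot separate them." I am confident the ambiguity is real, although bias in your records remains a risk rather than an established fact.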